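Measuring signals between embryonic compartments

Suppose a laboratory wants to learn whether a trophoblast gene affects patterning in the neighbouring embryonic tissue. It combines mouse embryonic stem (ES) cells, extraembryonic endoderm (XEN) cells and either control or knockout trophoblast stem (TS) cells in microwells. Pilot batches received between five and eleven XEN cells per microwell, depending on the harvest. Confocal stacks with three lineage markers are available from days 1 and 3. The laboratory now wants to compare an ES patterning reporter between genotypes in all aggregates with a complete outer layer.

The comparison assumes that ES and TS are actually neighbours, and a complete XEN layer does not establish that. XEN adheres to ES more firmly than TS does. At around five cells per microwell it cannot occupy the entire ES surface, so TS gains a foothold. At around ten it can enclose ES alone. As mobility falls over the first 24 hours, that arrangement tends to become permanent. A weak reporter signal could therefore reflect a plentiful XEN harvest and be wrongly blamed on the knockout.

Secure the arrangement before interpreting the reporter.

1. Rescore the stacks for direct ES–TS contact and for whether XEN encloses both compartments or only ES. Tabulate these outcomes by XEN input and genotype.

2. Compare contact angles in one-hour doublets for each unlike pairing, including both TS genotypes. Larger angles suggest stronger adhesion. Wherever XEN–ES exceeds ES–TS, XEN needs limiting.

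3. Seed six ES and fourteen TS cells per microwell with four, five, seven or ten XEN cells. Reports from different laboratories are mixed and no sharp threshold is established, so use this series to test whether the effect occurs locally.

4. Stain on days 1 and 3. An incomplete XEN patch on ES is a normal early stage, while a finished early shell suggests excess.

5. Adopt a dose that preserves contact and gives shared coverage by day 3, and use it for both genotypes. Recheck it if ES number or cell size changes.

6. Compare the reporter among correctly arranged structures, and report the fraction that qualified in each genotype, since the knockout may itself affect assembly. List split compartments separately, as they are associated with variable cadherin expression.

Seed generously in terms of microwells. Random loading produces a mixture at any dose, and with wild-type cells, obtaining 30 usable structures takes roughly 200 aggregates.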